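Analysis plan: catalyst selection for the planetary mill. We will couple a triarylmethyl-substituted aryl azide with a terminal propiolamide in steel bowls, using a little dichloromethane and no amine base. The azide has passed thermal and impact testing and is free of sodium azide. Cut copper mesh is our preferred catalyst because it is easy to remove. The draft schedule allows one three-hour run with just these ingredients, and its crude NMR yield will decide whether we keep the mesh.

Add a run containing 1.0 equivalent of sodium ascorbate, and judge the mesh only after 6–8 h. Although the copper is already metallic, ascorbate can roughly triple a bulky pair's early yield, and longer milling can double that again. The drafted run could therefore reject a useful catalyst. Measure both conditions by NMR against an internal standard at 3, 6 and 8 h, continuing while conversion rises. Compare any copper salt at equal times. The supporting evidence covers few substrates, so this time course will establish the benefit in our mill.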